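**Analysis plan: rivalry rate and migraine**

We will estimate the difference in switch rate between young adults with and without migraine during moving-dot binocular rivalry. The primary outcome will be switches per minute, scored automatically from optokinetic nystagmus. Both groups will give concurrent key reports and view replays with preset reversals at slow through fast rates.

The primary outcome is a detector's count, and at least one such detector overstates slow rates and understates fast ones despite correlating strongly with references. We will therefore plot each group's detected rates against reported and preset rates, with identity lines, and publish raw values.

Agreement with identity will support the ordinary comparison. We will label the difference a probable underestimate only if the groups share one flattened line, in slope and offset, against each reference. Unequal or undetermined errors could bias it in either direction, and we will then require independent confirmation.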